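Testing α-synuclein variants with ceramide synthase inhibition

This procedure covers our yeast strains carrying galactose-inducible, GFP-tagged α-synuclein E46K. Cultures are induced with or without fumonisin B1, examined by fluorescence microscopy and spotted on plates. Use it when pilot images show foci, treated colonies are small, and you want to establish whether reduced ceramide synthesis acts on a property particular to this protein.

1. Build GFP terminating in the last nine residues of Ste18 or Ras2. This control matters most, because fumonisin B1 can make harmless membrane-anchored GFP punctate and severely toxic while leaving soluble GFP unaffected.

2. Run it with E46K, A30P and soluble GFP, matching vector and promoter. The last two barely burden trafficking, so alone they exaggerate specificity.

3. Check that untreated anchored GFP is peripheral, harmless and similar to E46K in abundance, so that the comparison is fair.

4. Treat every strain at doses that spare soluble GFP cells. Start below 5 µM, since that can already have strong effects.

5. Read foci near six hours and growth near three days. Keep separate scores, because foci need not mean toxicity.

6. Divide each strain's treated growth by its untreated growth to remove baseline differences. If E46K resembles anchored GFP, record a general defect in handling membrane-targeted proteins. Only an additional effect may be specific.

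7. Confine conclusions to localization and growth in yeast, since these assays establish neither a shared mechanism nor behavior in neurons.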